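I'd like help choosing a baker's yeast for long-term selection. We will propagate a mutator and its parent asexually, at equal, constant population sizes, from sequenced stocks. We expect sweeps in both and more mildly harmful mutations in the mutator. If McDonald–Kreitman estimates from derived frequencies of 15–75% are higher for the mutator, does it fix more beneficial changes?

Your comparison throws away a fraction that may differ between groups, and unequal losses can manufacture a difference. In migration assays, a drug that loosens cells can seem to block movement, because cells that cross the membrane drop off before anyone counts them.

Your equivalent of the fallen cells is the variation above 75%. It shows how readily sweeps take harmful mutations towards fixation in linked genomes. Discard it and those fixations tend to be scored as beneficial. The mutator may have more of them, so you could choose it for accumulating damage.

Diagnose each strain separately. Subtract the non-synonymous/synonymous ratio at 15–75% from the ratio below 15%, and bootstrap whole sequences. Where the difference is clearly positive and sweeps occur, use all unfixed variants from 15% upward. Where competing beneficial clones dominate, retain 15–75%, and where background selection dominates, consider asymptotic extrapolation. Show both windows for both strains, and see whether the mutator's lead survives the appropriate choice.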